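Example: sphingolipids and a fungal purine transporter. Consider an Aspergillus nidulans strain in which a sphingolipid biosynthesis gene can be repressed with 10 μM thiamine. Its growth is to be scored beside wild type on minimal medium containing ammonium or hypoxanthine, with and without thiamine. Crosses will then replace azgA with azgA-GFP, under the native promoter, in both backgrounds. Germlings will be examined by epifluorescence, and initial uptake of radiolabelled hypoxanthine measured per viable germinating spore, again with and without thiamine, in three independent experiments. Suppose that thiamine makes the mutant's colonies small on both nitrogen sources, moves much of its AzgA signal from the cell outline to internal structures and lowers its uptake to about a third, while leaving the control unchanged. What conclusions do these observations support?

The obvious reading is that sphingolipid synthesis is needed both for normal growth and for keeping functional AzgA in the plasma membrane. Repressing the gene leaves less transporter at the surface, and hypoxanthine uptake falls accordingly.

Thiamine itself is an unlikely cause, since it leaves the control unchanged. The GFP tag and native promoter are shared by both strains, and the mutant without thiamine provides a comparison within the same genetic background.

The more serious question is whether uptake falls just because the repressed cells are sick. Their colonies are small on ammonium, where AzgA is not needed, so the growth defect is general, and poor growth on hypoxanthine cannot by itself demonstrate a transport defect. For sickness to undo the main conclusion, however, the loss of uptake would have to reflect fewer living cells or slower metabolism while AzgA stayed in its normal place. Uptake is expressed per viable germinating spore, which accounts for death and failed germination, and initial rates minimise the influence of downstream metabolism. Smaller cells or a weaker proton gradient could contribute to the size of the drop, but the microscopy shows independently that much of the transporter has left the cell outline. A protein in internal membranes cannot import substrate from the medium, so the two measurements agree.

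These experiments do not distinguish failed delivery from increased internalisation, nor do they show that AzgA binds sphingolipids or is affected more than other membrane proteins. Those are further questions about mechanism.

The straightforward reading therefore holds. Normal sphingolipid biosynthesis is required for normal growth and for proper plasma membrane localisation of AzgA, and reduced surface transporter is the most likely main reason that hypoxanthine uptake falls to about a third.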